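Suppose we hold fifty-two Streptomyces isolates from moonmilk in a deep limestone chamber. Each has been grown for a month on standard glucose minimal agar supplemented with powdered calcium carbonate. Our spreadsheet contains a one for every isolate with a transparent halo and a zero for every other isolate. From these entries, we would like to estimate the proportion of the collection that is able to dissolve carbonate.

Start with how a one gets recorded. Let D be the fraction capable of dissolution, and s the share of those that show it on the chosen medium. The observed fraction is D × s, which approximates D only when s is near one.

We might expect glucose to ensure this by supplying acid, and on dilute nutrient agar it can help. On minimal agar, however, it can suppress clearing and push s below one half. Replicating the same plate leaves s unchanged, so we must change the medium.

Spot all isolates on sugar-free minimal agar with 2 g/l CaCO₃. Since a few may require sugar, pair it with identical agar containing 5 g/l glucose. Incubate both with uninoculated controls for four weeks at 28°C.

Let a isolates clear both media, b only the sugar-free medium, and c only the glucose medium. Then D ≥ (a + b + c)/52. Glucose alone gives (a + c)/52, losing b/52. If b exceeds c, glucose is suppressive on balance. Evidence for the effect's size is limited, so measure b and c instead of borrowing a correction factor.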